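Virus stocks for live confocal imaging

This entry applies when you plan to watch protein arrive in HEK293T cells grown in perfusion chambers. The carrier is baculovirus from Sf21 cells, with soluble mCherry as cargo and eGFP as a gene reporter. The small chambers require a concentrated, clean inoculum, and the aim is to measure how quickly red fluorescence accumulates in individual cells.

1. Plan for no filtration after concentration. Filtering the concentrate severely weakens mCherry delivery even though the gene titre is almost unchanged, so a stock can pass titration and still give dim movies.

2. Centrifuge the harvest at 4,000 × g for 10 minutes to remove cells.

3. Filter the supernatant through 0.45 µm PVDF now, because stocks filtered only at the dilute stage deliver both cargo and gene well.

4. Work aseptically from here onwards, since nothing downstream will remove contaminants.

5. Spin at 80,000 × g for 90 minutes. Use 1 mL of ice-cold sterile PBS, pH 7.4, per pellet from 35–38 mL to obtain a compact inoculum.

6. Record red fluorescence in cells at 4–8 hours and green at 24 hours, when each is strongest. Judge handling by both, because green reports only gene delivery.

7. Load the unfiltered stock directly into the chamber, downstream of any filter in the perfusion line, so that it crosses no membrane on the way to the cells.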